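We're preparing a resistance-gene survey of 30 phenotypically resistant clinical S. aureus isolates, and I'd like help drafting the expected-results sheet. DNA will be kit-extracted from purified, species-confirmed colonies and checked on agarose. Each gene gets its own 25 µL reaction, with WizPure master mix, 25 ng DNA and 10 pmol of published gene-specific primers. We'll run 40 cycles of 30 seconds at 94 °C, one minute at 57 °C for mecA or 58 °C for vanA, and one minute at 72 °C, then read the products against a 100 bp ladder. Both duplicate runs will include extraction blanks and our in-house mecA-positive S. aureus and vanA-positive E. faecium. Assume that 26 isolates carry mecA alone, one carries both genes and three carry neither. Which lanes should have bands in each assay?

A wrong result with perfect controls would have to arise in an individual sample. The most consequential route is a vanA-positive enterococcus mixed with a mecA-positive S. aureus culture. Forty cycles could detect that minority and suggest one organism carrying both genes, while the blanks stayed clean. Purified, species-confirmed colonies make this unlikely, although vanA in S. aureus is rare enough to warrant confirmation before reporting.

The controls would also miss inhibition in a single extract, which could make a carrier appear negative. With 25 ng of kit-purified, gel-checked DNA, roughly eight million genome copies, inhibition would have to be nearly complete to erase a band after 40 cycles. That is also unlikely.

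The sheet should therefore show mecA bands in 27 isolate lanes, comprising the 26 mecA-only isolates and the dual carrier, with three lanes negative. The vanA assay should show a band for the dual carrier alone, with 29 lanes negative. The S. aureus control should give a band only for mecA, and the E. faecium control only for vanA. Extraction blanks should show no specific product. Both runs should agree, with each band at the size specified for its primer pair.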